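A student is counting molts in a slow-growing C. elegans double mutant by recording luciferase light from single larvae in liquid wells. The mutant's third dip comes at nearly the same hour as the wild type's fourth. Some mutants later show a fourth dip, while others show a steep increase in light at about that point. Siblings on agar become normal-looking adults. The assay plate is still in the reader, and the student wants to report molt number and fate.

The increase arrives just when other mutants have their fourth dip, counting by order within each trace.

Question 1. Why does this timing matter?

Answer. A rise that replaces a dip can mark failure to shed the pharyngeal cuticle. Assuming vulval bursting could blame the wrong organ and overstate immediate death, while counting only dips would lose a molt.

Question 2. Which animals should the student examine, and how?

Answer. She should stop the run, collect mutants of both trace types from their wells, and match each to its recording. She should then view head and vulva by differential interference contrast microscopy. The agar siblings cannot stand in, because shedding may fail only in liquid. Support for this interpretation is limited, so her genotype needs direct inspection.

Question 3. How should she score what she sees?

Answer. Old cuticle still joined through the mouth plug, sometimes dragging out the pharynx, indicates a four-molt program with three molts completed and a defective fourth. Tissue extruded from the vulva indicates bursting and makes the count a minimum. Either report should specify the culture conditions.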